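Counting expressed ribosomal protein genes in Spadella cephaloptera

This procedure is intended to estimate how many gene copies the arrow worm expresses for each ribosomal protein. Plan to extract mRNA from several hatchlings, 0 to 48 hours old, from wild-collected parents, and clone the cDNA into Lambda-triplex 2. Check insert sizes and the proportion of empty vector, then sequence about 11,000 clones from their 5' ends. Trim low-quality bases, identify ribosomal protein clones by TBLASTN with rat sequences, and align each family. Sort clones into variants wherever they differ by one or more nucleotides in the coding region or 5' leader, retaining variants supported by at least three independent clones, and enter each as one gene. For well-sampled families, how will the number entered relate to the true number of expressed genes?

It helps to set sampling depth beside the number of sequences that one gene can produce. If roughly 10 to 30% of your 11,000 clones encode ribosomal proteins, about 80 families will average 15 to 40 clones each, with more in the best sampled. That is enough for several variants per family to pass your threshold.

Technical errors should mostly be filtered out. At roughly one error per thousand bases, many 500-base reads will contain one, but three independent clones will rarely share it. Errors will mainly strip support from real variants, provided amplified copies of one cDNA aren't counted as independent.

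Alleles are the much larger problem. Five diploid hatchlings, for example, could carry up to ten haplotypes per locus, fewer if they are siblings. Wild marine invertebrates are often highly polymorphic. Even at a rough 0.5 to 1% divergence, mostly at silent and untranslated sites, two alleles would differ at about two to five positions per read. To make most alleles identical, diversity would have to be around 0.1% or lower. Alleles recur faithfully, so 40 clones spread over four haplotypes would readily give four entries for one gene.

The leader adds another source of splitting. Chaetognaths trans-splice leaders onto many mRNAs, so transcripts from one gene can carry different leader sequences encoded elsewhere in the genome.

For well-sampled families, expect the number entered to exceed the true number of expressed genes, plausibly severalfold, and to rise with depth until the alleles and leader combinations are exhausted. Real duplicates may be present, but this rule cannot distinguish them. I would remove spliced leaders, collapse near-identical sequences, and treat deeply divergent clusters as candidate paralogues. Then check them in genomic DNA from single animals, where distinct flanking sequences or more than two haplotypes would support multiple loci.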